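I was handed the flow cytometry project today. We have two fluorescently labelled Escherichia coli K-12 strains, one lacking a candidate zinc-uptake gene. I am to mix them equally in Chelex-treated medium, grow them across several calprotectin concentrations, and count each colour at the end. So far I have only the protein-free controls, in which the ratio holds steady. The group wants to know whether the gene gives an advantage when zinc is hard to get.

The colour ratio shifts when one strain divides more than the other. Calprotectin also removes manganese, and if that shortage holds both back, I could get a flat ratio despite a real zinc defect. I will therefore put 25 µM manganese, with no added zinc, into every tube of the main titration. That exceeds the roughly 17 µM bound at 400 µg/mL protein. The mutant should then lose ground unless I restore zinc. Since labs disagree on how well this works, I will pilot each strain alone, with and without manganese.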